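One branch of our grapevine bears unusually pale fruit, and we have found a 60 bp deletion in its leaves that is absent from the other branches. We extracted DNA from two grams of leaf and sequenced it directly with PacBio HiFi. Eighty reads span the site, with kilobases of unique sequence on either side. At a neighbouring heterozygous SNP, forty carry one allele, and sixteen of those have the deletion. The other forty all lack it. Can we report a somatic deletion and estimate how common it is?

Most people would start by counting deleted and intact molecules, and that is the right approach here.

Intact-looking reads need special treatment in short-read data from an amplified single cell. There they are used to expose chimeras, yet faulty clipping or mapping can produce one from a true deletion. Your long, accurate reads come from unamplified tissue and are anchored on both sides. You can take the intact ones at face value, as chromosomes from cells without the change.

Check that the sixteen reads represent separate molecules and share the same junction, and that the other branches have adequate coverage at this position. Then divide 16 by 80 to obtain an allele fraction of 20%. If the locus is diploid and carriers are heterozygous, doubling gives about 40% of sampled cells. Attach a binomial confidence interval, which will be fairly wide with these counts.

Report a mosaic deletion on one haplotype. Its frequency in berry skin, and any effect on colour, would need separate work.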